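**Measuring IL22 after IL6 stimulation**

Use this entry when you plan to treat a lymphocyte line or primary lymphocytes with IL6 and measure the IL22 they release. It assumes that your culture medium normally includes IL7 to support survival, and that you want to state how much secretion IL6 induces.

A quick subtraction of the IL7-only well can credit IL6 with secretion that took two cytokines. In mouse EL4 T cells, IL7 elicits no IL22 alone but heightens the response to IL6. We cannot yet say the same of ILC3s, Th17 or Th22 cells, human lymphocytes or long-term IL7 cultures, so test the cells you will use.

1. Begin with an IL7-independent line such as EL4 if your question permits, because it offers a workable IL7-free baseline. Confirm that it stays healthy and secretes IL22 with 50 ng/ml IL6 alone.
2. Wash your intended cells and give them vehicle, IL7, 10 ng/ml IL6 or both. Use the maintenance IL7 dose, or 5 or 10 ng/ml for EL4. This is the essential step, since it takes all four conditions to expose a joint effect.
3. Add a positive control for IL22 induction in each medium. It distinguishes cells that ignore IL6 from cells unable to respond at all.
4. Count viable cells at 24 and 48 hours, because the two media may leave different numbers alive.
5. Measure IL22 at both times by calibrated ELISA. Nonlinear reporters can suggest synergy where effects merely add.
6. Calculate IL22 per viable cell, then compare IL6 minus vehicle with both minus IL7. Any excess in the second is what ordinary subtraction would have hidden.
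7. If IL7-maintained cells show an interaction, try washout with add-back to one arm in later work. Monitor viability, as this is a first thing to attempt and its success and cost in cells are unproven.
8. Choose the report that fits. With healthy cells and equal effects, keep IL7 constant at that dose and subtract per-cell baselines. With a larger effect in IL7, report the arms separately. With poor survival in its absence, keep IL7 and state that the response is conditional on it.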